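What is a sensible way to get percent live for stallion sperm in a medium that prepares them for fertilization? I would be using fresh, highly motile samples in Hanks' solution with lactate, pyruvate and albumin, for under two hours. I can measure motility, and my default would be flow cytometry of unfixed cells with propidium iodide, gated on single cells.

**Best answer:** Your default undercounts living stallion sperm in that medium, landing about 20–30 percentage points under total motility. Dead sperm cannot swim, so measure both on a lively control and look for clumps, the suspected reason that live cells miss the gate.

If viability is clearly lower, give one million sperm 1 µL of LIVE/DEAD fixable red in 1 mL of Dulbecco's phosphate-buffered saline with calcium and magnesium. After 30 minutes in the dark at room temperature, fix with 2% paraformaldehyde. Wash, apply 1% Triton X for 10 minutes, wash again and resuspend in Accumax to separate the cells. Weakly stained sperm were alive.

**Follow-up:** How much can I trust that, and what if my numbers still disagree?

**Reply:** Under your conditions it brings the deficit down to a few points or less. Longer incubations and other media are less certain. If a gap remains, examine the staining, the cytometer settings and the motility count itself. Correct whatever is off, repeat the control, and then use fixed, dispersed samples throughout.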